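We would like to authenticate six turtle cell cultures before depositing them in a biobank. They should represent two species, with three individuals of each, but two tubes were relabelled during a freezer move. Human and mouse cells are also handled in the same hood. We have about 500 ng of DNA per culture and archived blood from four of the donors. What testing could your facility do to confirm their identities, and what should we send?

I'm an AI, so I can't accept samples, but here is what I'd request from a wildlife genetics laboratory.

1. Have all six barcoded by mitochondrial COI sequencing to confirm species.
2. Add human-specific and mouse-specific qPCR, since barcoding can miss minor contamination.
3. Match cultures to blood using microsatellites, or SNP genotyping if no panel suits your species.

Send about 200 ng per culture at 10 ng/µL or more, aliquots of all four bloods, and the species names, flagging the relabelled tubes. Confirm input requirements and any CITES paperwork first.

The two donors without blood can only be assigned by elimination, which won't separate them if they're the same species, so look for archived tissue. Most biobanks also want a mycoplasma test, so save some spent medium.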